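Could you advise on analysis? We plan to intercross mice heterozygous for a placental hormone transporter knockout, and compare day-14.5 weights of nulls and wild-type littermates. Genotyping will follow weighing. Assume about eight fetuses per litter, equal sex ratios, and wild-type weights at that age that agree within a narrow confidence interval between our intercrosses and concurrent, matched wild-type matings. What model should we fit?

Many would worry about biased trimming and blotting, but you won't know the genotypes when you weigh.

Your controls do develop alongside your mutants, and when a manipulation reaches both groups, their difference understates it. That happens with Dio3, where wild-type fetuses in intercrosses are themselves light at this age, probably through altered hormone exposure. For it to mislead you, however, your wild-type littermates would have to differ from the offspring of wild-type parents. On your stated assumptions they agree closely, in the same line, at the same age and for the same outcome.

Littermates are therefore a sound baseline. Fit weight against genotype, sex and litter size, with litter as a random effect. Expect about two nulls and two wild types per litter, and report their difference with its confidence interval as the knockout's effect on day-14.5 weight.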